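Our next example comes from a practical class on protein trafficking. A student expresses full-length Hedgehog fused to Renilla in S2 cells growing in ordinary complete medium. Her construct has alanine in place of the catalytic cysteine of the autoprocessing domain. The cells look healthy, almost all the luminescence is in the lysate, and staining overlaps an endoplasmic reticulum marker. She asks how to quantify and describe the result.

Most of you would divide medium activity by lysate activity and report a poorly secreted protein held in the ER. You would be right. With cleavable Hedgehog, we would first add cholesterol before and during expression, because these cells make none and serum may provide too little for processing. But look at her construct. Without the catalytic cysteine, it cannot cleave however much cholesterol we offer, so supplementation should make little difference. She can keep her medium, calculate the usual ratio, and describe retention of an uncleavable precursor.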